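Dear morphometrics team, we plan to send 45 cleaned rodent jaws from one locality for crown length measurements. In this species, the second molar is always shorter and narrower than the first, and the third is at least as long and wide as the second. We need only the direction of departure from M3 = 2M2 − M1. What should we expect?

Dear colleague, you would be drawing a general verdict from one kind of measurement, and its error bars cannot show whether another kind would disagree. In magnetic resonance binding assays, following a different proton can reverse an affinity ranking, for unknown reasons. With molars, length and area can fall on opposite sides of the prediction, provided that widths shift the balance far enough to cross zero.

Your tooth proportions prevent that. The departure equals (M3 − M2) + (M1 − M2). For either length or area, the first term is at least zero and the second is positive. The magnitude may depend on the measure, but the sign cannot.

Expect third molars larger than predicted. We will take replicate lengths as requested, divide each departure by M1, and return the mean with a 95% bootstrap interval.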